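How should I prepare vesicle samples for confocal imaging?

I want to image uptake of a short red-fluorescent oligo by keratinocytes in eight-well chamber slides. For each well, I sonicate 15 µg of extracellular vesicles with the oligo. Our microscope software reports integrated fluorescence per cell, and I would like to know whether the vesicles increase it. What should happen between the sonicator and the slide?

Best answer: Pipette everything straight into the chamber. Ultracentrifuging to clear unloaded dye-labelled oligo is tempting, but with so little material, a single run can leave almost nothing to image.

Give a neighbouring chamber vesicle-free oligo at the same final concentration, calculated as total input divided by well volume. Incubate, wash the cells, image with identical settings, and subtract that chamber's mean fluorescence per cell.

The loss is not widely documented. If you want a cleanup, first verify recovery by measuring vesicle fluorescence on capture beads before and afterwards.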